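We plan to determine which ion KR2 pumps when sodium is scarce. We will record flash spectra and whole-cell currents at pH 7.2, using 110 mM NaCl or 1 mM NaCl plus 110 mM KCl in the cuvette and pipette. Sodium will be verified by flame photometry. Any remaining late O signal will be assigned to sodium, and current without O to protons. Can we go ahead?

Most people would ask about sodium contamination, but your photometry takes care of that. My concern is that your sole reference removes one substance by adding a great deal of another. A replacement that works even slightly leaves a response behind, narrowing the contrast and inviting a false explanation. Veterinary researchers meet this when shaving and scrubbing ulcerate horse skin: the preparation can mask an injection's effects, or its damage can be blamed on the drug.

In your design, KCl is the preparation, and trace sodium and protons would get the blame. You would overstate both of their roles.

Potassium can be a weak substrate for KR2. It is the probable source of a small O signal in your kind of buffer, because 1 mM sodium alone gives hardly any at neutral pH. Results from other labs are mixed, so establish this in your own setup.

Add 1 mM sodium plus non-transported N-methyl-D-glucamine to both experiments, matching pH and ionic strength. Attribute any excess in KCl to potassium, and verify it by titration at fixed sodium. Also drop the rule that missing O means protons, since O amplitude can change while transport stays much the same. Instead, vary intracellular pH from 6 to 9 at low sodium and see whether the stationary current responds, using a known proton pump as your positive control.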